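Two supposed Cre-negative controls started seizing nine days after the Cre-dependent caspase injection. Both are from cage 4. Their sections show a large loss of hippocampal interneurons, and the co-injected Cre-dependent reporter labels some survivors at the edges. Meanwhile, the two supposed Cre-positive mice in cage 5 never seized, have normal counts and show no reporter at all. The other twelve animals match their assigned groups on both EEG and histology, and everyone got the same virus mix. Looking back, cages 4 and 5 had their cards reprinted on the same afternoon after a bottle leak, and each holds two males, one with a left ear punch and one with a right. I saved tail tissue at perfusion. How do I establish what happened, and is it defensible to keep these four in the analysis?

The cards for cages 4 and 5 were almost certainly swapped, and genotyping the tails should settle it. Leaky expression wouldn't explain two reciprocal pairs when twelve other mice behaved as expected on the same mix, and the matching ear punches would have hidden a swap.

- Have someone genotype the four tails blind, with known positive, known negative and no-template controls. Include an internal control amplicon so a failed reaction can't pass as Cre-negative, and confirm with a second extraction or an outside service.
- Check the original genotyping gels and weaning records, since an earlier transcription error could look the same.
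- Compare surgery weights, implant IDs and rack positions from before and after the leak, and ask whoever reprinted the cards. Save the cards and any print log.

If cage 4 is Cre-positive and cage 5 is Cre-negative, keeping all four under their verified genotypes is defensible. They received identical injections, and genotype is what defines your groups. The reassignment must rest on the DNA, because regrouping by seizures or cell loss would be circular. I'd genotype the other twelve too, so you aren't checking only the animals with surprising results.

Keep the original records, add a dated correction and tell your PI. Report the reassignment in the methods and show the analysis with and without these four. Any measurements made before the leak also need matching to the right mouse, which the ear punches allow once you've established a whole-cage swap.

If the PCR fails, try DNA from spare brain tissue or stain sections for Cre. If it supports the current cards, compare brain and tail genotypes to look for mislabeled samples, and exclude any animal whose identity stays uncertain.

For future cohorts, give each mouse a mark that is unique across the study, and replace cards one cage at a time. Before attributing the seizures to cell loss, also run Cre-positive littermates given reporter alone, since some driver lines, particularly Vgat knock-ins, may seize after surgery without ablation.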